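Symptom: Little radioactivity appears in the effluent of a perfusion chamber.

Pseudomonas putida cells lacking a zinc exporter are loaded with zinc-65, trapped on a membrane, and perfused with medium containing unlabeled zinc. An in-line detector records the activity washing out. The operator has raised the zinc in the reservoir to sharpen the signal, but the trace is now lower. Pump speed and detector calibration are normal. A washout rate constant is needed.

Likely cause: The reservoir is dosing the cells. Near their inhibitory concentration, zinc can enter faster than it leaves, impairing them and diluting internal tracer. Flow carries released label away but keeps supplying zinc, so raising the concentration again may make things worse.

Remedy: Determine this strain's half-inhibitory concentration for growth in the perfusion medium. Restart at about a tenth of it, keeping unlabeled zinc in large excess over tracer, and test several concentrations on fresh membranes. Include a run without added zinc and another with 100 µM EDTA instead.

Digest matched membranes before and after perfusion and measure total cellular zinc by ICP-MS, since the detector cannot see unlabeled metal. Calculate the label remaining over time, fit C(t) = C0 × exp(−kt), and compare k and the fraction retained.

If washout slows while total zinc soars, use a lower concentration. That pattern indicates overload and does not establish that total export fell. Evidence for the effect is limited, so confirm it with these paired measurements in your chamber.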